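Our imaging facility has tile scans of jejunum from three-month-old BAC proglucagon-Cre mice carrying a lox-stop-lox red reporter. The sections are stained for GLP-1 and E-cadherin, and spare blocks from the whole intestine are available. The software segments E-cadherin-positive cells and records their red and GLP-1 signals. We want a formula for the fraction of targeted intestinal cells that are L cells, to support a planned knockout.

Segmenting on E-cadherin means that only epithelium reaches the denominator. Yet a permanent reporter marks every recombined cell and its descendants. With this driver, those include hormone-negative villus mesenchymal cells, which appear postnatally and whose origin is unsettled.

Let L be red GLP-1 cells, E other red epithelial cells, and S red stromal cells. The software yields L/(L + E), whereas specificity is L/(L + E + S). Its answer is therefore inflated by a factor of 1 + S/(L + E). Coverage, which is L divided by all GLP-1 cells, contains no S and cannot expose the error.

S has no established value, so measure it. Stain for GLP-1, vimentin and α-smooth muscle actin, adding proximal duodenum. Count lamina propria separately in confocal stacks, judging position, shape and hormone together, because some L cells express vimentin. Since S is clustered, sample many villi and report the fraction with labelled cores, alongside both ratios, per mouse and region.

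If S exceeds zero, stromal deletion could contribute to your phenotype. Test target expression and recombination in separated compartments, retrace in knockouts, and confirm with an epithelium-restricted driver if both express the gene.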